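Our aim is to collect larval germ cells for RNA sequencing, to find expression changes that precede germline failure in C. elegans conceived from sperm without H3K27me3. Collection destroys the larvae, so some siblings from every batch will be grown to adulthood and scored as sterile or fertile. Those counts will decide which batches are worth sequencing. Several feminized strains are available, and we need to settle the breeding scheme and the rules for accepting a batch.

All batches will come from mothers that are both heterozygous for mes-3 and homozygous for fem-2(ts). A fog-2 line would simplify bulk collection, but the sterility reportedly depends on this combined maternal genotype. Substituting another feminizing mutation could leave us sequencing germ cells that were never going to fail.

1. We will maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C as the source of both parents.
2. A generation before each cross, we will transfer L4 hermaphrodites to 24 °C. Their GFP-positive feminized daughters will become mothers once we have confirmed that they yield no self-progeny.
3. Fathers will grow at 15 °C. GFP-negative sons of heterozygous mothers will provide unmarked sperm, and heterozygous brothers will provide marked sperm. No second homozygous generation is needed.
4. Mating and all offspring development will take place at 15 °C. We will not warm plates to speed collection.
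5. In at least three independent batches, we will divide the number of sterile adult hermaphrodites by the number scored, separately for each sperm type and offspring genotype.
6. We will accept batches with high sterility from unmarked sperm and low sterility in matched controls. With unmarked sperm, we expect roughly nine in ten homozygotes and a clear majority of heterozygotes to be sterile.
7. Expression will be compared between sperm types within each genotype. Heterozygotes will not serve as rescued controls, because one zygotic copy protects only modestly.

An unexpectedly fertile batch will prompt checks of maternal genotype and incubator records before any appeal to zygotic MES-3.

The background requirement has little comparative support and no known mechanism, and 15 °C may not be essential. Any easier scheme must therefore be tested beside this one, changing the feminizing mutation or rearing temperature singly while holding maternal temperature history constant. Conclusions will name the maternal genotype and temperatures and will not be extended to wild-type animals or other marks.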